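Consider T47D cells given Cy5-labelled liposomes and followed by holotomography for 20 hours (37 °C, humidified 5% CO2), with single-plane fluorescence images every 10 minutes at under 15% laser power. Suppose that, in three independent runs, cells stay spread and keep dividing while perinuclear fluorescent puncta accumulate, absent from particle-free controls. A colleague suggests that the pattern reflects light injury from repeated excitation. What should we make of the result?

The telling detail is that the cells keep dividing. Mitosis is sensitive to light stress, and delayed or failed division usually appears before rounding, blebbing or detachment. Cells that stay spread and divide through 20 hours, in three independent runs, are unlikely to be injured enough to reorganize their membrane traffic.

The exposure fits that reading. One image every 10 minutes amounts to about 120 single-plane exposures, with long recovery intervals. A laser percentage does not give the actual dose, but Cy5 is excited near 640 nm, where cells absorb little, and holotomography itself uses weak illumination. Excited Cy5 can generate some reactive oxygen, which the particle-free controls would not experience. However, the cells carrying the dye are the very ones seen to remain healthy.

For light injury to explain the pattern, it would have to create fluorescent structures or drive the label into them. Stress-related autofluorescence is weak in the far red, and the controls show no puncta, so the signal comes from the added label. Damage severe enough to let liposomes through the plasma membrane would cause obvious swelling or death, while rupture of endosomes would tend to disperse their signal. Neither matches discrete spots building up in dividing cells.

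Ordinary endocytosis predicts just what was seen. Liposomes enter vesicles, which move along microtubules towards the cell centre and mature over hours into late endosomes and lysosomes clustered near the nucleus. The result is best read as uptake of the liposomes and perinuclear accumulation of their label, most likely in those compartments. Light injury is not a credible explanation here, and the imaging schedule can stay as it is.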